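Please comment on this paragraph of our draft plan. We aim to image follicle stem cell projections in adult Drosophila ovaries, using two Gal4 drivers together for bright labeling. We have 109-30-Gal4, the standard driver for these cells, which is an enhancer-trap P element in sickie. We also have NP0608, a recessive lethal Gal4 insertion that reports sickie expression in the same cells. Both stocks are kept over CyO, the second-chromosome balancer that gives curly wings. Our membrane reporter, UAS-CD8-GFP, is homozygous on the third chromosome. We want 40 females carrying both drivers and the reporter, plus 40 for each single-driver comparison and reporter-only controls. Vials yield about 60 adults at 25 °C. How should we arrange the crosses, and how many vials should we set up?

Let's start with what the double-driver female would be. Both insertions are on the second chromosome, so she gets one from each parent and has straight wings. Since CyO homozygotes die, she and her sisters of that genotype should make up a sixth of the adults, or ten per vial. That suggests four vials at minimum.

But she differs from the controls in more than Gal4 dose. One insertion is in sickie, and the other reports sickie, so probably sits there too. She may have no intact copy, whereas every control has at least one. NP0608 is recessive lethal, and keeping 109-30 over CyO offers no reassurance. The lethality could come from another mutation, and 109-30 could be harmless, so failure to complement is a real risk but not a certainty.

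Could extra vials solve it? Not if the class dies, and survivors might mislead us. Sickie is known to regulate actin during axon growth, so these could be mutant projections, with any difference from controls easily credited to brighter labeling. Even normal survival would not exclude that.

Do we need both drivers, then? They label the same cells, so the second only buys brightness. A second reporter copy should also provide some, while leaving one sickie chromosome untouched.

I would therefore replace the double-driver class with 109-30 plus two reporter copies. Use a second- and third-chromosome double-balancer stock to build 109-30/CyO with homozygous UAS-CD8-GFP, allowing about three generations. Cross those males to reporter virgins and collect straight-winged daughters. At about fifteen per vial, four vials should comfortably give forty.

For the single-driver comparisons, cross each original driver stock to reporter virgins, again using four vials each and keeping straight-winged daughters, which carry one reporter copy. Two vials of the reporter stock will give about sixty reporter-only females, matching the main group's reporter dose. That makes fourteen vials, with the paragraph rewritten so that no imaged fly carries both insertions.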